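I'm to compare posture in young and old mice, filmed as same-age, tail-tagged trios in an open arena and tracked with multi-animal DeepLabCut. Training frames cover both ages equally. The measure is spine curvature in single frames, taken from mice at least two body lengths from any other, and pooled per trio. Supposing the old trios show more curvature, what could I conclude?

The obvious worry is a network that knows only one age, but the training set is balanced.

What gives me pause is that several bodies share an image and will sometimes overlap. Multi-animal mode then drops keypoints and swaps identities, probably because it must sort detections into individuals, and further labeling barely helps. If I needed posture during contact, I could recover more correct points from these tagged mice with a single-animal project that names each one's parts separately.

Can those failures reach my number, though? Points lost in a huddle belong to mice that the measure already excludes. A swap might outlast the huddle, but exchanging names within a trio leaves its pooled curvature unchanged.

So, given a difference that holds across trios, I could conclude that old mice adopt more curved postures when away from their companions. I'll use the multi-animal project as planned.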